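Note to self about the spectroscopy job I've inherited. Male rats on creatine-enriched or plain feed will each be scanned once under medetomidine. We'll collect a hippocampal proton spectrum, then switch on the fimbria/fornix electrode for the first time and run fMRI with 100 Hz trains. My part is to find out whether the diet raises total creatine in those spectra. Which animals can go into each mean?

I should pool every usable spectrum within each diet and compare the groups as usual. Sorting sessions matters for the evoked BOLD signal: in male rats under medetomidine, this stimulation gives either a brief or a prolonged first hippocampal response, with larger late responses in prolonged sessions, so unbalanced groups can suggest a false effect. My spectra will be finished before any pulse is delivered, and nothing the trains do can reach back to them. I'll take one creatine value per rat and report the difference between diets with its confidence interval.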